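You might glance at the averages and say that everyone has become forgetful. People watch someone search for rewards, then search themselves, and do worse when the demonstration is hidden. But much of the drop comes from a few who copy it exactly, failures and all. We don't know why they do. Averaging has spread a concentrated change thinly over everybody.

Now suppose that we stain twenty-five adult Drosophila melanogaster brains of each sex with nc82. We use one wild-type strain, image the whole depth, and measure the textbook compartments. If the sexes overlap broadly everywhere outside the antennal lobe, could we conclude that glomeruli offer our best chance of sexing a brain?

Ask what each measurement has pooled. A compartment is our crowd, and the copiers are patches within it that are about 40% larger in males. Mixed with ordinary tissue, they barely register, so we would dismiss the very region holding the best evidence.

It took image registration to find those patches, but you can see them in raw slices. Learn them on known brains at matching depths. Look first at the arch over the central complex, the ring around the peduncle and the junction where they meet, all stronger cues than the glomeruli. Add the pars intercerebralis, then test yourself blind. With good staining, expect to be right essentially every time.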